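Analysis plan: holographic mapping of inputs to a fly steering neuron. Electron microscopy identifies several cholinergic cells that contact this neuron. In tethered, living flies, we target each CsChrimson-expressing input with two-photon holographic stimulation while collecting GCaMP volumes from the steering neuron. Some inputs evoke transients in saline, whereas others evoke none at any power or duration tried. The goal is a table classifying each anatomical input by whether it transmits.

No silent input will be classified until it has been retested under disinhibition. However precisely light is targeted, the surrounding inhibitory circuits remain active and can hide a response completely. Successful stimulation of other inputs does not exclude this.

After saline recordings, we will apply 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes and replay the same holograms in the drugs. We will also test 300 µM picrotoxin in that mixture, since the doses derive from a single connection and need checking here.

Dendritic voxels at each contact will be analyzed apart from axons, where an unmasked signal may be unclear. Because the blockers release spontaneous activity, flies lacking retinal will undergo the same treatment, and only stimulus-locked events will count.

We will integrate ΔF/F from onset to 1 s after offset, average within flies, and compare groups of 10-20 using Holm-corrected Mann-Whitney tests.

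The table will show both conditions and label inputs as responsive in saline, responsive after disinhibition, or unresolved. Neither responsive category establishes direct transmission.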